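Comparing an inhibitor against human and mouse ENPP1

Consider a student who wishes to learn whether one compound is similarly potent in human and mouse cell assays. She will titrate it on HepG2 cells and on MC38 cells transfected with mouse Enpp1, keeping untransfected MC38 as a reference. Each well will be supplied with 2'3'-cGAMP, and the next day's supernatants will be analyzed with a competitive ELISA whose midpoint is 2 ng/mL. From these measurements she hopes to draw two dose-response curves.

The most important step is to find out whether the medium alone preserves cGAMP, since the rest of the design follows from the answer. The student prepares replicate cell-free wells of DMEM, half with 10% Gibco 12676029 charcoal-stripped FBS and half without. She adds cGAMP to 100 ng/mL, omits all inhibitors, and compares samples taken immediately with samples taken after 20 hours at 37 °C. The lot is suitable if neither group decreases by more than its replicates vary. A decrease with serum alone calls for a new lot, whereas a decrease in both calls for a review of handling and the ELISA.

It is tempting to skip this and presume that all serum destroys cGAMP. Yet in this product the dose survives the night on untransfected MC38, which lacks ENPP1, and on fully inhibited HepG2. Withdrawing serum would then stress the cells unnecessarily, and a stabilizing inhibitor would flatten both curves. The serum probably contains little degrading activity. Whether stripping, the source lot or other processing is responsible remains unsettled, and her test cannot distinguish among them.

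For the assay, she replaces the growth medium with DMEM containing 10% of the tested serum and adds the compound series. Thirty minutes later she adds cGAMP to 100 ng/mL, withdraws a baseline sample, and returns the plates to 37 °C for 20 hours. She keeps to these conditions because persistence is not established with more serum, less substrate or more time.

Dilution follows the expected concentration. Reference, cell-free and fully inhibited wells should hold about 100 ng/mL, so a fiftyfold dilution is the first to try. Both ENPP1-expressing lines degrade cGAMP when inhibition is absent or partial. She therefore reads every well at 1:50 and adds 1:10 and 1:2 dilutions for the vehicle and lower doses.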